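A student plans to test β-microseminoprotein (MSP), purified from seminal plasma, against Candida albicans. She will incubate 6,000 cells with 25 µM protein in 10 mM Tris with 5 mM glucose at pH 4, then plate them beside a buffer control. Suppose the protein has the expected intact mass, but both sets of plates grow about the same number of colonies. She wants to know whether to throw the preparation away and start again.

**1. Would these counts show that the preparation is useless?**

No. Purified MSP can look inactive against C. albicans, even in acidic buffer with no added calcium, and yet kill once EDTA is added. A comparison with buffer alone cannot tell such a preparation from a ruined one. Calcium inhibits killing, although less strongly at acidic than at neutral pH, and leaving it out of the recipe does not make the sample metal-free. The rescue is known for strain ATCC 90028 in low-salt buffer, and whether her preparation needs it has to be tested.

**2. What should she run next?**

She should retest with equimolar EDTA, using four conditions in her pH 4 buffer:

- The first contains buffer alone.
- The second contains 25 µM EDTA.
- The third contains 25 µM MSP.
- The fourth contains 25 µM MSP and 25 µM EDTA.

Each receives 6,000 cells and is incubated for 4 hours at 37°C before plating. The comparison that matters most is the fourth against the second, because it shows killing beyond any caused by EDTA itself.

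If activity appears, she can add 0.5 mM calcium chloride to one rescued sample and 0.5 mM magnesium chloride to another. At pH 4, calcium abolishes killing by EDTA-activated MSP and magnesium does not. This shows calcium sensitivity without identifying the original inhibitor.

**3. How should the plates decide the preparation's fate?**

If EDTA alone kills, she should lower its dose and repeat. If nothing kills, she should verify the assay with known active material, then recheck the lot's integrity or replace it. If only the combination kills, she should keep the preparation for work that tolerates a chelator and report that it needs EDTA.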